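Why would a selective DNA-binding protein appear to have no preference? In a gel assay, a flood of random DNA can erase its binding to a labelled target, possibly because many weak competitors together occupy the scarce protein. Anything that depends on a shared partner can underperform when that partner is busy elsewhere.

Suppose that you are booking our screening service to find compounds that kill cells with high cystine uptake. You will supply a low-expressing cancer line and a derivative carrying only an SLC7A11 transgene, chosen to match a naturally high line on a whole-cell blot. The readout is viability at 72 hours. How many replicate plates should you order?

Your added transporter, like the labelled DNA, has rivals for a partner. It needs SLC3A2 to reach the surface, and other transporters already hold that protein. The derivative may fall short of high uptake, so the screen could miss real hits however many plates you run.

Introduced SLC7A11 tends to give less uptake per unit of protein than endogenous SLC7A11, probably for this reason. Please qualify your line by transport first. Test several expression levels beside the parent and reference in 12-well plates, using 5 µM cystine and 0.04 µCi of [14C]cystine per well, within the linear time range. Send us the line that matches in uptake per cell, which will probably have the darker band, and we will set replicates from its variability.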